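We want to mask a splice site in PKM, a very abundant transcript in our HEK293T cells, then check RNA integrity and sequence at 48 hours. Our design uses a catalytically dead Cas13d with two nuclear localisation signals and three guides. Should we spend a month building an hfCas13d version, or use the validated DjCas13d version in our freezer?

Best answer: People will ask whether the protein can reach unspliced RNA, but your localisation signals address that.

What caught my eye was an abundant target paired with a single indirect sign of trouble. Such signs can stay silent, just as an engineered receptor can drive feeding in mice without raising the neuronal activation marker c-fos. Active DjCas13d, switched on by plentiful target, can cut bystanders and alter hundreds of genes while ribosomal RNA looks fine. Experience varies between labs, so anyone doing such a knockdown should check with an untargeted reporter and favour hfCas13d, which usually depletes similarly with less disturbance.

All of that requires a working nuclease. Yours is dead, so no amount of PKM can trigger bystander cutting, and rebuilding buys no protection. Use the DjCas13d construct you have, with your ordinary controls, and sequence as planned.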